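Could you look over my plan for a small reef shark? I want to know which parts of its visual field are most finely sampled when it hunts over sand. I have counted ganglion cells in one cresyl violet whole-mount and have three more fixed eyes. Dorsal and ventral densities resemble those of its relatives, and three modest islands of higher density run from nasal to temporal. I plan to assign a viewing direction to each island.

First establish that the islands are real. Thick vitreous can cling hardest along the central meridian and keep stain from the densest cells. A continuous streak then looks broken, with a peak perhaps two to three times too low. Your dorsal and ventral counts would look normal either way.

1. Revisit the gaps and compare their staining with the periphery. Dark, widely spaced cells indicate true low density. Faint fields are missing data.
2. If faint fields touch the band, prepare another retina. Extra counting cannot recover unstained cells.
3. Remove the vitreous thoroughly without scraping the cell layer. Recheck the centre and meridian, and record any remnants.
4. Mount ganglion side up, dry overnight in formalin vapour, stain, and confirm even colour before counting.
5. Count about 200 sites, aiming for a coefficient of error below 0.1, and resample the peak at half the grid size.

The size of this error rests on little evidence and may differ in sharks, so compare your old and new maps. Assign separate viewing directions only if the islands recur in clean, evenly stained retinas.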